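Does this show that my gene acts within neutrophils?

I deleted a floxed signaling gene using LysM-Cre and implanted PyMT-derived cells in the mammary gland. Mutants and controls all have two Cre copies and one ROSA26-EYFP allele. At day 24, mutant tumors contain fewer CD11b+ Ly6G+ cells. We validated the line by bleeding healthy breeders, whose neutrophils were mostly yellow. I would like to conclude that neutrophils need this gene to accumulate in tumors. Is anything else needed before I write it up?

Your validation came from healthy blood, while your phenotype is in the tumor. Labeling can be much poorer there despite homozygous Cre. As a first guess, expect only a fifth of tumor neutrophils to be EYFP-positive, against half of the monocytes, macrophages and CD11b+ dendritic cells. Your neutrophil loss could therefore be an indirect effect of those better-targeted cells.

That guess comes from a single mammary model and reporter, and other labs report mixed results, so check your own animals.

1. At day 24, stain tumor, blood and lung from both genotypes. Gate on surface markers before measuring EYFP, using a tumor-bearing mouse without Cre to set the threshold.
2. Use lung as the positive control. Expect better labeling in its neutrophils and almost complete labeling in alveolar macrophages.
3. Sort positive and negative tumor neutrophils, and test genomic recombination at the reporter and your gene separately. Dark cells might be recombined but dim, and loci recombine at different rates.
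4. Compare reporter-positive cells between mutants and controls, and test indirect effects by depletion or adoptive transfer.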